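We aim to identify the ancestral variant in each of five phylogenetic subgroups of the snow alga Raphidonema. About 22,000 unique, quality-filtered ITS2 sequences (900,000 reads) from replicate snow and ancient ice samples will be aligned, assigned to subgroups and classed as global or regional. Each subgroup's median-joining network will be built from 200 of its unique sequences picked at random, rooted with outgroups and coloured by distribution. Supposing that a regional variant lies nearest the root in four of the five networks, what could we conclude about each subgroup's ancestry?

Let's put the numbers side by side. We have about 4,400 unique sequences per subgroup on average and draw 200, so any particular sequence has roughly a 5% chance of inclusion. Once reads are collapsed, a variant with 100,000 reads has the same chance as one with two. Even if all five ancestors are in our data, we have roughly an 80% chance of missing every one, assuming similarly sized subgroups.

What do we draw instead? The mean is about 40 reads per sequence, but amplicon abundances are highly skewed. Most unique sequences will be rare offshoots or residual errors around a few abundant variants, and rare sequences tend to score as regional simply because they are seldom detected. If, for illustration, 90% are regional, chance alone puts one nearest the root in at least four networks about 92% of the time. Median joining may reconstruct a missing ancestor as an inferred node, but that node has no distribution, and its sampled neighbour's colour cannot supply one.

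We therefore could not conclude that any subgroup had a regional ancestor. Four of five is unsurprising even if every ancestor is global. We should denoise and rebuild with all remaining variants, or choose the most abundant 200 while also retaining reproducible ancient ones, and score distribution at comparable depth. A variant that stays nearest the root across outgroup choices is then a candidate ancestor, with further support if it occurs in old ice.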